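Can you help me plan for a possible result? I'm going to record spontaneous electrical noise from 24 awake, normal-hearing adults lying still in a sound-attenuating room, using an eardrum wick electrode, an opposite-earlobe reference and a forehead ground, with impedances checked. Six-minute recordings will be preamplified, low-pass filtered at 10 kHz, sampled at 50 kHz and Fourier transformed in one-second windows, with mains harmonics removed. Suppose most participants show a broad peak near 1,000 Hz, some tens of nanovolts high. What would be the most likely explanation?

Your electrodes respond to any voltage difference between the eardrum and the opposite earlobe, including nerve, muscle, cardiac and instrument contributions. The eardrum is close enough to the cochlea to pick up auditory nerve currents, and thousands of those fibres fire spontaneously in silence. Each spike contributes a tiny biphasic waveform lasting about a millisecond. When these occur independently, their powers add and the spectrum retains the shape of the single waveform, giving a broad hump near 1,000 Hz without any synchronised firing.

The heart is a much larger source, but its energy lies mostly below about 100 Hz, and little of it appears between two sites on the head. To explain your result, it would need a separate concentration of energy at ten times that frequency, which it does not have. Jaw and neck muscles reach higher frequencies, but normally peak below a few hundred hertz and then decline. They could raise the baseline or obscure the hump in a tense participant, but are unlikely to create it in most people lying still.

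The equipment is the other candidate. Electrode thermal noise can itself reach tens of nanovolts per component, but it is spectrally smooth, while mains pickup forms narrow lines and your filter cutoff is a decade higher. A broad instrumental peak would require an unexpected resonance or filter shape, which a recording from an impedance-matched dummy load would reveal. Without a source in the ear, you would expect a falling background that levels into a floor, with no local maximum near 1,000 Hz.

The most likely explanation is therefore the summed spontaneous firing of the auditory nerve, comparable to the neural noise recorded at the round window. The frequency reflects spike shape, rather than a 1,000 Hz firing rate or that pitch region of the cochlea. A small vestibular nerve contribution remains possible, and participants lacking the peak may simply have weaker electrical coupling.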